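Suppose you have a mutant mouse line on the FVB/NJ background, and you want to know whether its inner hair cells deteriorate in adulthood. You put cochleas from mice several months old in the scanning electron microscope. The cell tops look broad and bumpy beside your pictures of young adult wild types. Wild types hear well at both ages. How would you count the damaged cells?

Before counting anything, ask what a normal mouse of that age looks like. In FVB/NJ, the cuticular plate can grow wider and form a little knob by roughly four months, with no mutation involved. Hearing won't warn you, because a mouse can hear well with reshaped plates. Use the young pictures as your standard, and you will count age as injury.

So image wild types of the same age and background, at the same cochlear position and angle. Measure apical area, note knobs separately, and let those animals define normal. Then divide the cells outside that range by the cells examined, keeping a separate tally for bundles.

What about a bump you can't classify? You have to look inside it. Cut radial sections for transmission microscopy. A plate that is merely older is dense and uniform throughout, while a diseased one may be broken up or shoved to the side.

Our knowledge here rests on a single colony, so check your own controls, and don't presume that other strains or outer hair cells behave alike.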